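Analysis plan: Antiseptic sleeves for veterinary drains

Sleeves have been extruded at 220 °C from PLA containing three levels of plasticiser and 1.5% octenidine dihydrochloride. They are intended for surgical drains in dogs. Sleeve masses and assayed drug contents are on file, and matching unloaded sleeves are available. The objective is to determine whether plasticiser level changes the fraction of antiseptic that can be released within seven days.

The primary endpoint will be cumulative release into 2 wt% Tween 20 at 168 hours. Water will serve only as a comparator, because extrusion at this temperature can render octenidine sparingly soluble although still active. All three formulations could then read near zero despite large real differences.

Sink conditions will be defined using drug exposed to the extrusion temperature and residence time. Its solubility, S, will be measured in the surfactant medium at 37 °C. The vessel volume, V, will be the larger of 20 mL and 3M/S, where M is the assayed load.

Vessels will be shaken at 100 rpm and 37 °C, with each 1 mL sample replaced. Absorbance at 280 nm will be converted using medium-matched standards and unloaded-sleeve blanks. The released fraction will be (CₙV + vΣCᵢ)/M, with Cₙ the current concentration, v the sample volume and ΣCᵢ the sum of previous concentrations.

Because the approach has little validation, spent sleeves will be extracted to confirm recovery. Release into simulated wound fluid will be reported separately, since surfactant probably overestimates what an animal receives.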